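Antibiotic-zone screens are meant to pick resistant mutants out of a mixed E. coli population: they form colonies where the drug stops everything else. Most show within two days, but sulfonamide-resistant mutants need about a week. The general point is that an early inspection cannot separate the slow from the unable.

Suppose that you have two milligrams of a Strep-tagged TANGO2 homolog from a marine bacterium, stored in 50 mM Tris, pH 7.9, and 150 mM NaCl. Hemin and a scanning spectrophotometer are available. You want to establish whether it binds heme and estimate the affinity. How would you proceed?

The open choice is when to read an untried system.

| Resistance screen | Binding assay |
|---|---|
| Slowly growing mutant | Slowly loading protein |
| Visible colony | Soret peak near 412 nm |
| Usual two days | Usual scan within an hour |
| "No resistance" | "No binding" |

**Predict:** A prompt scan or quick titration risks missing a real interaction.

**Learn separately:** With ferric hemin, a TANGO2 protein's peak can take over four hours to appear. DTT speeds it up and increases its size, which the plate analogy cannot tell you. The evidence is mainly from one homolog.

**Do:** Combine protein and hemin at 10 µM each, with and without 5 mM fresh DTT. Scan over six hours, keeping samples dark and subtracting equally old controls for each component. Then titrate 0–30 µM hemin in separate tubes, using the better condition and its time to plateau.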